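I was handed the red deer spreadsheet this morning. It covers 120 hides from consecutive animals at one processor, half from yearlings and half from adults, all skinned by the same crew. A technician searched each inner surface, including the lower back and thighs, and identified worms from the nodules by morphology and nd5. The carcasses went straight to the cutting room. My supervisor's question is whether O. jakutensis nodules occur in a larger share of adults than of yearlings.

Do I need anything from those carcasses? I would if I were describing species composition or claiming that O. flexuosa was scarce, since its nodules usually stay behind in the back-muscle fascia when the hide comes off. But the question concerns only O. jakutensis nodules, and those travel with the hide. The technician searched the right material, so I can do the ordinary comparison.

I'll reduce the sheet to one row per deer and call an animal positive if it has at least one confirmed O. jakutensis nodule. Each age group's prevalence is its positive count divided by 60, with a Wilson 95% interval. Then I'll report the adult minus yearling difference with its confidence interval, and run Fisher's exact test on the two-by-two table.

Consecutive sampling means nobody picked the lumpy animals, and using one crew keeps the handling comparable between ages. I'll label the outcome as prevalence of O. jakutensis nodules among deer at this processor. No extra collection is needed, and I can start this afternoon.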